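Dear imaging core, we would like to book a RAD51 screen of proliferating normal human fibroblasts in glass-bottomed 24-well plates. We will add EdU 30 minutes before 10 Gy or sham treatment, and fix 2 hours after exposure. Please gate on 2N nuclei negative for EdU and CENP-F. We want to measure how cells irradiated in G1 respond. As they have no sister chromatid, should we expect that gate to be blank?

Dear colleagues, your gate will be applied to a snapshot taken well after the exposure. Any compartment with an open entrance collects arrivals in the meantime, and whatever they carry looks as though it arose there.

The entrance to G1 is mitosis. Cells irradiated in G2 or mitosis that go on to divide each contribute two damaged nuclei, with 2N DNA, no CENP-F and no EdU. So you may well see RAD51-positive cells above sham, and be tempted to conclude that G1 cells load RAD51. Carry-over is the probable explanation for such a signal even at your dose and time, though this rests on indirect evidence from one line, and we can't predict its size in yours.

Your EdU label cannot separate these daughters from cells irradiated in G1, so please add wells in which mitosis is blocked. Both sham and irradiated plates need vehicle wells and wells with 50 ng/mL nocodazole, present from 1 hour before exposure until fixation. We will exclude mitotic and 4N cells, score about 200 G1 nuclei per condition, and check that S/G2 foci survive the drug.

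If the signal is all inherited, the nocodazole wells should fall to their own sham level. A partial fall would suggest two sources, and no fall would support recruitment in G1. Please book three independent runs with all four conditions.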